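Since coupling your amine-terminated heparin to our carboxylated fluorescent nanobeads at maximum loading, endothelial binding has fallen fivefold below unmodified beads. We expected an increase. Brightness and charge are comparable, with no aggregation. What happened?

Most likely the heparin masked the sticky bead surface. Carboxylated beads bind cells well through adsorbed proteins and scavenger receptors, and a dense heparin layer can suppress this without changing the charge. Maximum loading may also crowd the end-attached chains into a hydrated brush that hinders cell contact, much like PEG, or leave free heparin that competes for binding. Grafted anionic polymers can raise or lower binding depending on the polymer and cells, so confirm the cause.

Wash an aliquot thoroughly, including a high-salt wash, and retest. Recovery implicates free heparin. Otherwise, couple at about 0, 10, 30 and 100% of the current input, including beads taken through the chemistry without heparin. A peak at intermediate loading suggests crowding, while a steady decline favours masking.

Test each with and without 100 µg/mL soluble heparin, using PEG-coated beads as your low-binding baseline. If heparin adds little over PEG, switch to an anti-CD31 antibody for strong endothelial binding.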